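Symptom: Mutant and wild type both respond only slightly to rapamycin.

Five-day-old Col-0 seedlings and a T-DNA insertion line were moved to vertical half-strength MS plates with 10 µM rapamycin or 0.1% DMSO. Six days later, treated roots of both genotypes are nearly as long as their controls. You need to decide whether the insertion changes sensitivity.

Likely cause: Rapamycin may inhibit roots for only a day or two on agar. Normal growth afterwards dilutes both the effect and any genotype difference. Precipitation is an unproven explanation, and the fading has been documented only narrowly, so confirm it on your plates.

Fix:

1. Repeat on fresh plates stored in darkness, with equal DMSO throughout. Keep the dose, since more drug may just precipitate.
2. Dot each tip's position on the plate back at transfer and every 24 hours, checking for deposits.
3. Scan with a ruler on day six and measure between dots.
4. Divide each day's mean treated increment by that genotype's mean DMSO increment for the same day. Avoid cumulative lengths, which blur recovery.
5. Plot these ratios. If they rise towards 1, compare both genotypes within one early window, probably the first 48 hours, and report recovery separately.
6. Test the genotype-by-treatment interaction on log growth in that window, accounting for plate.

Check: Include about 0.6 µM AZD-8055, which should keep growth roughly halved. Recovery on rapamycin alone points to the compound and should not be scored as resistance.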